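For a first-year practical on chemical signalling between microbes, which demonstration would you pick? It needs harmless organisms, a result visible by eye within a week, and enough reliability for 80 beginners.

I'd pick the yeast pheromone halo assay. Baker's yeast of mating type alpha releases a peptide that stops type a cells dividing, leaving a clear halo within two days.

- Use a supersensitive MATa bar1 or sst2 tester, as wild type responds poorly.
- Have students spread about 100,000 tester cells on YPD agar, then add dense spots of MATalpha cells and MATa controls.
- Include a disc with 5 micrograms of synthetic alpha factor as a positive control.
- Incubate at 30°C for 48 hours, then refrigerate until the next class.

Dilute the tester yourself and pilot it beforehand, since heavy lawns hide halos. Under a microscope, pear-shaped cells from the halo edge help distinguish signalling from poisoning.

If you specifically want quorum sensing and have a darkroom, use Aliivibrio fischeri luminescence.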